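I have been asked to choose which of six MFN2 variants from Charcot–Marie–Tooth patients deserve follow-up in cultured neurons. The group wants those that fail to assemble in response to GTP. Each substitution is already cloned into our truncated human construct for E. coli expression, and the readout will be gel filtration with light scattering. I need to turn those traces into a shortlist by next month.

The natural first move is to purify everything in standard buffer, with 400 mM salt and 5 mM magnesium, and rank variants by how much dimer GTP adds. But wild type made that way retains bacterial nucleotide and is mostly dimer already. A normal variant could look unresponsive, and I might be ranking differences in carryover.

I need every protein to start as empty monomer. I will leave magnesium out, hold NaCl at 1 M through lysis and Ni-NTA, and dialyze overnight at 800 mM. Only the final gel filtration gets 150 mM KCl and 5 mM MgCl₂. I cannot say which change matters more, so both stay.

Mutations might alter release, so I will check each batch for a mass around 50 kDa and run denatured aliquots on ion-pair reversed-phase HPLC at 254 nm. Mass alone would miss bound GDP.

Then I will give 50 µM protein 500 µM GTP for two hours at room temperature, with GDP as the negative control. Variants that start empty and stay monomeric while wild type dimerizes make my shortlist.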